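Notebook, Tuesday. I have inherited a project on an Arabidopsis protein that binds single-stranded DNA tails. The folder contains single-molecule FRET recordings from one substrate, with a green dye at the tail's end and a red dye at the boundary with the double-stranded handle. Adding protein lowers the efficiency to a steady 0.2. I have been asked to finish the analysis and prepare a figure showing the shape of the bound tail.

What catches my eye is that every recording uses the same acceptor site. I know the end stays away from that spot, but it could still bend back and meet the handle elsewhere. With a sixth-power distance dependence, a couple of nanometers can separate a modest signal from a very high one.

Before drawing a straight tail, I need two more substrates. I will leave the donor alone and put the acceptor about four and about eight base pairs into the handle. The first shift also swings it nearly halfway around the helix. I cannot predict the best site, especially as this reasoning rests on a single telomere system.

I will run all three alike, with naked and bound baselines, at ten frames per second or faster. Then I will read hundreds of traces each, count those that jump, and compare how far they jump. The widest reproducible range gets the kinetic analysis. Jumps must persist after rinsing and be unaffected by protein concentration, and competitor DNA must not displace the protein.

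Until then, my caption can only say that no approach between these labels was detected at our frame rate.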